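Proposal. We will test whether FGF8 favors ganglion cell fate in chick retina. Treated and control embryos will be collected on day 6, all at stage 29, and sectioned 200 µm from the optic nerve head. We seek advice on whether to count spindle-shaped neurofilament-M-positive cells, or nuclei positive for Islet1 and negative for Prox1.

Review. Uneven sampling is the usual objection, but fixing stage and position answers it. My concern is that fate will be read from a marker among cells still acquiring their identities. An identifier can lose its exclusivity in new company, as when primers for one diatom genus pick up another in polar seas and exaggerate its diversity.

Here the extra signal comes from precursors of all other neuronal classes, which transiently express neurofilament-M and RA4. Spindle shape and vitreal position do not exclude them, so increased neurogenesis could be reported as a shift in fate.

Please adopt the second option, counting Islet1-positive, Prox1-negative nuclei in thin confocal planes across the retina. Because the first cholinergic amacrine cells share that profile at day 6, add choline acetyltransferase staining to exclude them, or confirm the result with Brn3a.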